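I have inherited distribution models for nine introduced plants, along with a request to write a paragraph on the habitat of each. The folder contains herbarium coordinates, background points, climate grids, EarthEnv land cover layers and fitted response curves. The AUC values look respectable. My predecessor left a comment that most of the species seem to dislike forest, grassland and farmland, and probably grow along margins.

Can a plant really dislike all three? These layers merge several maps, and wherever the maps conflict, the score gets divided among classes. A plant collected in such places would seem to shun everything. Good AUC cannot rule that out.

I'll start with one table of response directions for all nine species, looking for rows where nothing rises. The main job is then to calculate certainty, C = max(p1, ..., pK), from each pixel's class scores. I need to leave out open water and bring back any land classes my predecessor dropped. I'll put that map next to each suitability map and compare C at the collections with C at the background points, since no accepted threshold exists.

Where a species sits in high-certainty pixels and responds positively to a sensible class, I can describe its habitat with more confidence. Where its best sites have low C, I'll say only that suitability peaks where land cover is uncertain. Margins might still be right, but mapping errors and vegetation that fits no class would look identical. I'd need field records or independent, sharper imagery to choose among them.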